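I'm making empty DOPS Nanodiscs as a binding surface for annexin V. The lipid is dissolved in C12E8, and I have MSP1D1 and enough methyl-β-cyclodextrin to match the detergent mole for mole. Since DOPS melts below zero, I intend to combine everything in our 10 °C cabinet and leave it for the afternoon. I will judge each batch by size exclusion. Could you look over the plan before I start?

Replace the cool afternoon with a short warm reaction. Although DOPS stays fluid, cyclodextrin yields fewer and more variable discs at low temperature, probably because detergent removal outruns lipid exchange. Waiting longer is no dependable remedy.

Prewarm the lipid and scaffold at 30 °C for 5 minutes, add your equimolar cyclodextrin in one portion, and mix at once. Keep it there for 10 minutes, or 15 for millilitre volumes. Then chill, clarify by ultracentrifugation and run the column cold, looking for a tall, narrow absorbance peak at 280 nm.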